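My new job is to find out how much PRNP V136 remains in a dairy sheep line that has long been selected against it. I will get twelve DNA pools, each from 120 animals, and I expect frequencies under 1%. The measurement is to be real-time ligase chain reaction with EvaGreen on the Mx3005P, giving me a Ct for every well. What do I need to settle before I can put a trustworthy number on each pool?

Pure wild-type DNA gives a signal in this assay too, and how soon it appears depends on the length of the fluorescence read. Going from 30 to 40 seconds advances it by around two cycles, roughly tripling the smallest frequency I can detect or quantify. My instinct would be to allow a leisurely read and trust the efficiency, but efficiency looks the same either way. So my first decision is to use the briefest reliable hold, starting from 30 seconds.

I'll read at 75°C, because 74°C gives more scatter and a quantification limit about three times higher, although detection is similar. Ligation gets just 6 seconds at 54°C, as 12–24 seconds would double or triple my limits.

For the probes, I want one on each strand trimmed from a predicted Tm of 69–70°C down to 65–67°C, which is worth a three- to fourfold gain. I'll stay with plain Taq ligase. With the same cycling, Pfu ligase and gap filling would buy me no better detection.

Clean template will cut the scatter. Each 10 µl of plateau PCR product gets 2 units of exonuclease I and 15 units of Antarctic Phosphatase, then 37°C for 90 minutes, 68°C for 45 minutes, and a 400-fold dilution. I'll pipette the ligation reactions on ice to hold back no-template signal.

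Some background will survive all this, so I need about 25 wild-type samples, giving a mean Ct of m and a standard deviation of s. My frequency standards supply a and b in Ct = a + b × log10(frequency). Detection then starts at 10^((m − 3s − a)/b) and quantification at 10^((m − 10s − a)/b). Known genomic mixtures will be my accuracy check, and any change of timing means measuring both limits afresh.

I'll report pools above the quantification limit as numbers, those between the limits as detected only, and the rest as below detection.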